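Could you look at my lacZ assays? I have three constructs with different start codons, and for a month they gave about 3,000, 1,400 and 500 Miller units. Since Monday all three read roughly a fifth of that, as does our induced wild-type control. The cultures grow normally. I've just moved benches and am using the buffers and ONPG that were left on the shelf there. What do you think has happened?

My best bet is the inherited reagents, since a similar drop in every strain, including the control, points to the assay. Your constructs are probably fine.

1. The Z buffer may be old or wrongly made. Check that it is pH 7.0 and contains 1 mM magnesium sulfate, and add 2-mercaptoethanol to about 50 mM on the day. Shelf stocks usually lack it.
2. The ONPG may be too dilute or degraded. Make it fresh at 4 mg/ml, and discard any that looks yellow.
3. The stop solution may be wrong. Use 1 M sodium carbonate, because o-nitrophenol needs alkaline conditions for full colour.
4. Permeabilisation may be poor. Use two drops of chloroform and one of 0.1% SDS per ml, then vortex for ten seconds.

Split one induced control culture and assay it with the shelf reagents, with a fresh or trusted set, and with the trusted set containing one shelf reagent at a time. That should identify the culprit in an afternoon.

If everything still reads low, check any equipment that changed with the move, particularly the pipettes, water bath and spectrophotometer wavelength and path length.

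Repeat this week's measurements rather than multiplying by five, as the loss may not be exactly proportional.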